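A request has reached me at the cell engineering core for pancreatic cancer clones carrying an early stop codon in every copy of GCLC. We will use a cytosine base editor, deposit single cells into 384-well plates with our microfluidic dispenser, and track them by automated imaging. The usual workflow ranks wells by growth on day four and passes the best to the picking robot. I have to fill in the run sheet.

A stop codon removes the enzyme just as a Cas9 frameshift does, so the key entry is the medium. I'm specifying 100 µM β-mercaptoethanol and 3 mM plain reduced glutathione, made up fresh at 0.92 mg per mL of medium, for the receiving plates and all subsequent culture.

An anti-ferroptosis additive would leave the principal threat, apoptosis, unaddressed. I also won't swap in glutathione ethyl ester on the assumption that it tops up the cells, because it can fail to.

Our early ranking has to go. Four-day growth makes glutathione alone look adequate, although it supports virtually no colony formation. I'll image on days 10 and 17 and have the robot collect small colonies too, then verify them by sequence and blot.

Experience elsewhere is inconsistent, so before handover I'll image unsupplemented cells for 96 hours with viability and BODIPY C11 readouts. Parallel wells will get the two supplements, 20 µM Q-VD-OPh, 10 µM vitamin E or a ferroptosis inducer. I'll add ferroptosis protection if withdrawal oxidizes lipids and vitamin E restores survival.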